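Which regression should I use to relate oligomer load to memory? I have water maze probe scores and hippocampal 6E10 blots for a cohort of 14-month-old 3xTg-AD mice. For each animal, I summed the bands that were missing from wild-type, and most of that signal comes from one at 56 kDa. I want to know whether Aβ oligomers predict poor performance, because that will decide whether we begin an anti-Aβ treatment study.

Check your predictor before choosing a model. These mice also express human tau, and tau transgenics with no human APP can give a 6E10 band near 55 kDa. If your dominant band reflects tau, a correlation with memory could send you after the wrong target. Wild-type lanes cannot distinguish the two, because they lack both transgenes.

Rerun representative samples beside tau-only hippocampus, preferably P301L, matched for age and extraction. Include APP-only, wild-type and synthetic Aβ lanes. Probe duplicates with secondary alone and for total human tau, making sure the control has at least as much tau as your samples.

If the tau-only lane has the band, recalculate oligomer load without it until it is identified. Don't subtract the control's intensity, as tau expression varies between lines. Compare tau depletion with mock depletion, try Aβ end-specific antibodies, and check that your remaining bands aren't APP fragments such as C99. Then fit the regression.

Cross-reaction with tau is an unconfirmed explanation based on limited evidence, so let your own controls decide.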